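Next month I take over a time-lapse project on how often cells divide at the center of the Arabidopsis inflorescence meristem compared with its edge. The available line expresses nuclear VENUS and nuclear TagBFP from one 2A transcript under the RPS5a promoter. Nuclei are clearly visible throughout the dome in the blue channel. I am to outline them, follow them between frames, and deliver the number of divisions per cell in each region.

Does anything about this line get in the way? I remember that its yellow/blue ratio is lower at the meristem center even without a degron, and that nobody knows why. That matters when someone uses a related degradation sensor and reads a low central ratio as strong hormone signaling. For that question, I would want a matched control map first.

My result, though, is a count of divisions. The fluorescence only tells me where each nucleus is, and no ratio enters the calculation. A nucleus with relatively less yellow is still one nucleus, and the blue channel shows them all across the dome.

So I'll segment in blue, link nuclei from frame to frame, and inspect the tracks by eye for merged nuclei or missed daughters, as I would with any marker. I'll assign each starting cell to the center or edge by position, then divide the divisions in each region by its starting cell count over the same interval. I'll use the line as it is, with no extra baseline experiment.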